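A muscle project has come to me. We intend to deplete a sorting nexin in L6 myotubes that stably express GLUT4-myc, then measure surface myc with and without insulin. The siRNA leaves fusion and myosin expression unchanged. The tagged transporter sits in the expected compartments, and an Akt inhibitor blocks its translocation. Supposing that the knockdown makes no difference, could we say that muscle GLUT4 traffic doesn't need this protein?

Most people would ask whether the siRNA disturbs differentiation, but normal fusion and myosin answer that.

I'm more concerned about inferring no effect on a native protein from no effect on an added copy. Silence is informative only if the detector is known to respond to that class of intervention, and a drug response doesn't establish this for depletion.

In adipocytes, tagged GLUT4 can look normal, even at endogenous expression levels, while missing most knockdown effects on native GLUT4. Since the cause is unknown, I can only suspect it in L6. Still, we could wrongly dismiss the nexin, so all I could write is that the reporter was unaffected.

To say more, I need the knockdown in parental myotubes. The surface GLUT4 antibodies used in adipocytes fail in L6, so I'll use plasma membrane fractionation, supported by glucose uptake, after checking that I can detect an insulin response. Before relying on the tagged line for other genes, I'll compare about ten regulator knockdowns in both lines, with endogenous transferrin receptor as a control cargo. Both cargoes should give a slope near one between lines. If the receptor does and GLUT4 stays flat, I'll blame the reporter and keep to parental cells.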